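A stretch of tandemly repeated DNA can run for a hundred kilobases and still escape standard repeat-finding software. The searches are built for dispersed elements and short motifs, and long arrays fit neither description. The reported repeat content looks reasonable until a dedicated tandem search reveals the omission. In general, a selective method gives no warning of what lies outside its reach.

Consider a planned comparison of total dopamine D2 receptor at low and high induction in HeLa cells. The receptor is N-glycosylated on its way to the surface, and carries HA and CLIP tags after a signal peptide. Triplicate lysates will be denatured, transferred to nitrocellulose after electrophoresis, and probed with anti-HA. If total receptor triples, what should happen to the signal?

The signal can be relied on to triple only if the detector sees the whole mixture, or a constant share of it. Otherwise, a change in composition passes for a change in amount. Here immature receptor may resemble the readily found dispersed repeats, and mature receptor the neglected arrays. Both totals would then be low. If strong induction increased the immature share, the apparent rise would also exceed threefold.

The grounds for suspecting this particular form come from the M3 muscarinic receptor. With the same tags, its mature, N-glycosylated majority can be invisible to anti-HA on denaturing blots. The evidence is qualitative and the cause unknown, so D2 needs its own check.

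Blot the same lysates with anti-HA and with anti-SNAP/CLIP, accepting anti-HA only if the patterns match. Unlike the two genome searches, these results should not be pooled, since anti-SNAP/CLIP should detect both forms itself. Assign its bands with parental cells and a control exposed to about 6 µM tunicamycin throughout induction, in which the mature band should give way to a faster one. Then compare doses using (mature + immature) / loading signal.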